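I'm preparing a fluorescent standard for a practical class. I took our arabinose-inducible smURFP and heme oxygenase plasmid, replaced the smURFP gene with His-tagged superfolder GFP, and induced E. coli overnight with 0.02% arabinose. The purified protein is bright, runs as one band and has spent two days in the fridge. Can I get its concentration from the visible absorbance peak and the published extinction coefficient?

Yes, the ordinary calculation is suitable. Induction strength becomes a concern when a protein must acquire biliverdin from the cell. With smURFP, heavy expression can leave most chains empty, probably because the oxygenase cannot keep pace. Your construct encodes superfolder GFP, which builds its chromophore from its own residues using oxygen. It has no pigment supply to exhaust, and your sample has had ample time to mature. The leftover oxygenase gene plays no part in that reaction.

Spin the stock briefly to remove aggregates, blank the spectrophotometer with storage buffer, and record a spectrum. Dilute so that the maximum near 485 nm reads between about 0.1 and 1. Calculate c = A/(ε × l), using the coefficient for superfolder GFP and the path length in centimetres, then multiply by your dilution factor. This gives the concentration of mature fluorescent protein, which is what the class needs. Prepare the dilution series in the same buffer, protect it from light, and keep your present induction conditions.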